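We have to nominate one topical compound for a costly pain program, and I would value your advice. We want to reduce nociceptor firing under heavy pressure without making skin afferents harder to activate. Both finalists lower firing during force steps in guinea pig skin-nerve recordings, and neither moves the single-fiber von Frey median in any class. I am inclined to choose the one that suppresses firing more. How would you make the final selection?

Hold the nomination until you have tested your threshold requirement. Filaments sort fibers into bins often about twofold wide, so either compound could raise thresholds considerably without moving the median. Your stronger suppressor might be stronger for exactly that reason.

1. Record fresh fibers with vehicle and each finalist. At the most sensitive spot, drive a feedback-controlled probe smoothly from 0 to 100 mN in 10 seconds. Slow this in pilots if firing starts immediately, then lock the rate and tip.
2. Define threshold as the force when the first evoked spike occurs. Keep nonresponders as above-range values, because dropping them would flatter a numbing compound.
3. Set the largest acceptable increase in advance. A compound passes only if its confidence interval against vehicle excludes that increase in every relevant fiber class.
4. Rank passing compounds by suppression during separate sustained steps. A wide interval leaves a candidate undecided.

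Ramps have only indirect evidence of greater sensitivity, so collect filament readings from the same fibers for comparison. Rapidly adapting touch fibers may need faster stimuli before you can clear either compound.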